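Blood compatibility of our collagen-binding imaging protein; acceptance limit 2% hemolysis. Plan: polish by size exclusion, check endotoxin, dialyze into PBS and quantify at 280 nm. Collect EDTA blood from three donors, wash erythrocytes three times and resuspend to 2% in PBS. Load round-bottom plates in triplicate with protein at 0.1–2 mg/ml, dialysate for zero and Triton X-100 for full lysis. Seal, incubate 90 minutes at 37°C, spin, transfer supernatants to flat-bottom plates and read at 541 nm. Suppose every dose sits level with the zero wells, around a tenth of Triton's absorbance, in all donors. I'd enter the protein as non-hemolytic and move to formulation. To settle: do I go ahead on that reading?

Let's put the numbers side by side. We are testing a 2% limit, and our zero wells read around 10% of full lysis. Subtracting that baseline works only if we can assume it contributes equally to the protein wells.

Several worries fall away. Dialysate matches the buffer, three washes remove the EDTA and plasma, and any colour from the imaging protein should raise the reading with dose, which we don't see.

The baseline is harder to dismiss. An empty plate with buffer might read roughly 0.04, which could explain much of it if Triton reads low. A saturated Triton reading would also inflate the fraction. But if the signal is hemoglobin, washed cells are lysing appreciably without our protein, perhaps through contact with plastic or handling in protein-free PBS. That damage need not be equal across wells, because added protein can coat the plastic and protect erythrocytes, as albumin does. Our sample could then prevent several points of background lysis while causing several of its own, and still match the zero.

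The flat response over a twentyfold dose range argues against that, since protection and toxicity would have to balance throughout. It makes strong hemolysis unlikely. However, a large background from handling or carried-over cells could also obscure a small effect, and here a small effect decides acceptance. Three donors don't resolve this, because all went through the same procedure.

I think the protein is probably non-hemolytic, but there is enough risk of a false pass that I would hold the entry for one repeat with two changes. First, include cell-free blanks to separate optical background from released hemoglobin. Second, put a little albumin, roughly 0.1%, in the washes and all wells so that controls and samples are similarly protected. If the blank-corrected zero falls to a percent or two and every dose stays within the limit, we move to formulation.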